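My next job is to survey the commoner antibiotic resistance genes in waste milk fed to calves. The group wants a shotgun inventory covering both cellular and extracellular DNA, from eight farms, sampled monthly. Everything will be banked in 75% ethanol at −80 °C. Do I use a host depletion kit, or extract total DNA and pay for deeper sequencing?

I notice a preservative that kills cells, followed by a method that depends on their DNA staying sheltered. I shouldn't reject that pairing by reflex, because enclosed material often remains measurable after its owner is dead. Bacteria in ethanol-stored milk can still be detected after host depletion, and if I were hunting a rare organism I would begin with it.

But the target needs some shelter in the first place, and this inventory includes DNA outside cells. The kit's nuclease is there to destroy exposed DNA, and it cannot tell a loose resistance gene from a loose cow gene. Even with perfectly fresh milk, I would be removing part of what I was asked to describe.

So I'll extract total DNA. I'll budget for more than 95% of the reads being bovine, and set the depth by what is left.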